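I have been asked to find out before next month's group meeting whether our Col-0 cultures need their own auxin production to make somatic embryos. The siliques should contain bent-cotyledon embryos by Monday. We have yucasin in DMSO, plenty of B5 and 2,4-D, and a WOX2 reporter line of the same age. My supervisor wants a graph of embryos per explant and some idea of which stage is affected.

My graph will mean something only if the treated explants are alive. Dissecting straight onto yucasin would save a transfer, but it can kill every one. I could end up claiming a complete block from dead tissue, and thriving controls would give me no warning. So the inhibitor waits until Tuesday.

On Monday, day 0, I will put everything on solid B5 with 2% sucrose and 4.5 µM 2,4-D. On Tuesday I will move explants to that medium plus 50, 100 or 150 µM yucasin, or solvent alone, keeping DMSO at 0.1% throughout. The controls get moved too, so all have the same handling. The warning about death comes from just one laboratory, and a spare plate treated from Monday will let me check it.

My score sheet needs separate columns for survival, growth and embryos. On day 14 everything goes onto half-strength MS with 1% sucrose and no 2,4-D, and I count a week later. I want a dose that gives fewer embryos on living explants. For any zero, I will look up the treatment date and whether the tissue grew or bleached and stopped. If it was plated directly and I cannot confirm survival, I will call it inconclusive and redo it with preculture.

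Will Tuesday be too late? Weak WOX2 signal normally reaches the cotyledons only on days 6–7 and brightens a day or two afterward, so I have about five days in hand. I will image on days 5–9. If it comes on and then fades, that points to maintenance of embryo identity, though Monday's auxin or residual synthesis could still have helped initiation.

Finally, I need L-kynurenine as a second inhibitor and an IAA add-back for specificity. I will titrate both on our medium, because the AHL15 cultures for which doses are known are more sensitive.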